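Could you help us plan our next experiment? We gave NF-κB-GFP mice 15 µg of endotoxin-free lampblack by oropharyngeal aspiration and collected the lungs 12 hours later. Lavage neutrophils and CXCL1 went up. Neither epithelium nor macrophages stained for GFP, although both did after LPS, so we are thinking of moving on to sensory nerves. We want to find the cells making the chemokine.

This pattern can arise when mild stimulation induces chemokines without detectable GFP, probably because staining is too insensitive. LPS tests only the strong end of the range, so both cell types remain candidates.

Before pursuing nerves, isolate type II cells and sort macrophages away from neutrophils, using at least four independent preparations per treatment. Include macrophages from 3 and 6 hours. Measure Cxcl1, Cxcl2, Cxcl5, Nfkbia and Nfkbiz by qPCR, and compare each population with its time-matched vehicle counterpart. Accept reproducible induction of several targets as a response, whatever the slides show.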